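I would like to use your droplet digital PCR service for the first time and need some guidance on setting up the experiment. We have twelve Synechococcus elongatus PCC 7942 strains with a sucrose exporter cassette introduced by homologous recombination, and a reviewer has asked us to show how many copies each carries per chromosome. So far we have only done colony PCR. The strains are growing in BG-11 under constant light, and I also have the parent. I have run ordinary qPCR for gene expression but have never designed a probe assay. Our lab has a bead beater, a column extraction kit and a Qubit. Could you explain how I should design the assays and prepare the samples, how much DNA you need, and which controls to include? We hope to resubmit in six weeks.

I would run two duplex assays: cassette against a single-copy chromosomal reference, and the uninterrupted insertion site against that reference. PCC 7942 carries several chromosomes per cell, so the second checks segregation. A fully segregated single insertion gives ratios of about one and zero, respectively.

Use Primer3 to design 70 to 150 bp amplicons, with primers melting near 60°C and probes 5 to 10°C higher, without a 5′ G. Label targets with FAM and the reference with HEX, placing the reference within about 10 kb of the insertion but outside the homology arms. Replication can skew the ratio to a distant gene, even in slowly growing cells. Start with 900 nM primers, 250 nM probe and a 55 to 65°C annealing gradient.

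Harvest 5 to 10 mL from two cultures per strain, bead beat briefly, column purify with RNase, and measure by Qubit. Please send about 20 µL at 1 to 10 ng/µL, with your construct map. Each well needs only about 10 to 50 pg, after digestion with an enzyme that separates tandem copies without cutting the amplicons.

Include the parent, no-template controls and a 1:1 mixture of parent and transformant DNA. Harvest the parent at the same growth stage, since its ratio of insertion site to reference is your single-copy baseline. A vector backbone PCR will reveal single crossovers.

Order probes now, pilot in week three and run everything in week four. Restreak on selective plates today too, since incomplete segregation would take longest to fix.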